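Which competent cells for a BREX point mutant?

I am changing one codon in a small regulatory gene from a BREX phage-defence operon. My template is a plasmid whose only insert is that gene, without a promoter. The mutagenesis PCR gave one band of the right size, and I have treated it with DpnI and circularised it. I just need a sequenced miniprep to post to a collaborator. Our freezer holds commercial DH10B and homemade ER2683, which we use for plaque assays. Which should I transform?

Your insert is a single gene without a promoter, so DH10B is fine. The first host becomes a concern when a plasmid expresses a complete defence operon. An active system may harm a cloning strain, leaving you with only broken copies, and such assemblies should go straight into a strain known to maintain them. Your plasmid cannot produce a working defence system, so that pressure is absent. Transform the commercial cells, select as usual, miniprep two or three colonies, and post one whose sequence is correct.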